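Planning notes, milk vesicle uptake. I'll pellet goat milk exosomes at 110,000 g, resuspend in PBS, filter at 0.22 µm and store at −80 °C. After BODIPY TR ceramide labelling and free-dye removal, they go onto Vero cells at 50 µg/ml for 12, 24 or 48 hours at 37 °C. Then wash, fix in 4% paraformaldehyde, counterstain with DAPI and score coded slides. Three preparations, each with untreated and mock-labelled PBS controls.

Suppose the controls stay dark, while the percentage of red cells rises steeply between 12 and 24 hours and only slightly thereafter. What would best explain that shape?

The percentage of red cells counts those that have crossed a visibility threshold, and it cannot exceed 100%. If cells accumulate label steadily at somewhat different rates, many will be just too dim at 12 hours and visible by 24, leaving few to convert afterwards. Brightness per cell could keep rising while the percentage barely moves.

Could the vesicles instead clump or break up at 37 °C, cutting off the supply? To cause the plateau, most would have to become unavailable within about a day. Milk vesicles are fairly robust, and modest clumping would still deliver label because aggregates settle onto cells, so this is unlikely to set the shape. Free dye is also a weak explanation given the dark mock controls, although these cannot exclude ceramide carried by co-pelleted milk material or transferred from vesicles. That limits claims about intact vesicle entry, but does not itself predict this curve.

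The best explanation is progressive uptake of vesicle-associated label, with most readily labelled cells becoming detectable by 24 hours and the percentage then nearing its ceiling. If it levels off well below 100%, uptake balanced by turnover and dilution through division probably contributes. Intensity per cell, measured in the same images, will show whether accumulation continues.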